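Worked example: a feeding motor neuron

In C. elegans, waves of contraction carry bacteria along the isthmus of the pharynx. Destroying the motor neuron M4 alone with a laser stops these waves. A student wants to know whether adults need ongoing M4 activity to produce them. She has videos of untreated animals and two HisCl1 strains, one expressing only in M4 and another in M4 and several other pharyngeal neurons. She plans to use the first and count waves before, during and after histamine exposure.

A hasty result from a highly specific strain can wrongly dismiss a neuron when other cells are able to take over its work. That is the concern with AIA in aversive odor learning. In such cases, one obtains a defect with a broader driver, knocks down the silencing channel in the candidate cell, and looks for recovery.

Here, however, removing M4 alone already stops the behavior. Its neighbors do not substitute for it, so the student's choice is correct. Silencing additional pharyngeal neurons would only complicate the interpretation by possibly altering pumping.

She should film the M4 strain on food, transfer the animals to plates containing 10 mM histamine, film again, and follow recovery on drug-free plates. Nontransgenic animals on histamine and transgenic animals transferred without it serve as controls. Dividing the number of isthmus waves by the number of pumps separates a peristalsis defect from generally slower feeding.

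A reversible fall in that ratio supports a requirement for ongoing M4 activity. If nothing changes, she should make the usual check that the channel actually inhibits the cell.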